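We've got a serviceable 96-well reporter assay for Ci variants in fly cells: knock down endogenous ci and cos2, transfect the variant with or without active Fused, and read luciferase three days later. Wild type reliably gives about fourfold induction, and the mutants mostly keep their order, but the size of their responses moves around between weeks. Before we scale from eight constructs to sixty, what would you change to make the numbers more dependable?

The biggest gain will probably come from putting wild-type Ci, with and without Fused, on every plate and expressing each mutant relative to it. Since the order mostly holds, much of your drift is likely shared across a run. Try this on your existing data first, dividing each mutant's log induction by that week's wild-type log induction. Report basal and induced activity separately too, because a small, noisy basal value can swing the ratio a long way.

If wild type is steady while the mutants still wander, I'd suspect DNA dose and prep quality. Titrate Ci over about a tenfold range and choose a dose well below saturation, since wild type at its ceiling can look deceptively stable. Prepare plasmids the same way, quantify them fluorometrically, and aliquot enough reporter and Fused for the whole screen. Use master mixes with constant total DNA and cotransfect Renilla if you don't already, checking that Fused doesn't shift its raw counts.

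Next comes variable knockdown, as leftover endogenous Ci flatters weak mutants and leftover Cos2 changes the baseline. Make one large batch of each dsRNA, treat cells in bulk before plating, and make sure the ci dsRNA targets a UTR absent from your constructs. Include wells without added Ci, with and without Fused. If their signal rises in the odd weeks, knockdown is your culprit. Use cells from one frozen bank, with one serum lot and a fixed density and timing.

Cos2 may also affect the mutants' responses. In wing discs lacking it, active Fused still stimulates wild-type Ci but can fail to stimulate, or even inhibit, variants missing some Fused sites, including ones that respond well with Cos2 present. This may not hold in cells, but if it does, uneven knockdown would move those mutants while wild type looks fine. Compare your eight with and without cos2 dsRNA, and keep both conditions for the screen if they behave differently relative to wild type.

For sixty constructs, I'd run triplicate wells on three separate days, treating the day as the replicate. Fill the outer wells with buffer, reshuffle positions between runs, and put one weak and one intermediate mutant on every plate. Set a rejection rule beforehand, such as wild-type induction below threefold.

Run your eight twice this way before scaling up. Afterwards, confirm interesting mutants with a fresh DNA prep and a western, since poor expression can look just like poor activation.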